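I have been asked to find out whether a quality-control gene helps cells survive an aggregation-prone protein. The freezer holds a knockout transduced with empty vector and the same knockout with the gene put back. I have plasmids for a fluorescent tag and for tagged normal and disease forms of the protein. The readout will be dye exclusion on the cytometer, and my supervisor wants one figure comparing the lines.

Above all, I need wells with reagent but no DNA for each line, and I must score every plasmid against them, controls included. Cells missing this gene might die from overexpressing anything. If I went straight to disease form over tag, those deaths would cancel, and the knockout could look as robust as the rescue.

At 48 hours I'll take the live fraction, V, among tag-positive cells, omitting that gate for the no-DNA wells. I'll check that the reagent hasn't hit one line harder, compute V(plasmid)/V(no DNA), and confirm that identical gating tells the same story.

If the tag comes out near one in both lines, I can use it as my denominator. If it doesn't, the figure stays on the no-DNA scale, with the controls displayed. Tolerance in the original knockout wouldn't settle this, because transduction can change it. I don't know how widespread the effect is, so these wells must tell me.

Control toxicity that lifts on rescue would suggest protection from general expression stress. I'll only blame the mutation if the disease form does worse than the normal form.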